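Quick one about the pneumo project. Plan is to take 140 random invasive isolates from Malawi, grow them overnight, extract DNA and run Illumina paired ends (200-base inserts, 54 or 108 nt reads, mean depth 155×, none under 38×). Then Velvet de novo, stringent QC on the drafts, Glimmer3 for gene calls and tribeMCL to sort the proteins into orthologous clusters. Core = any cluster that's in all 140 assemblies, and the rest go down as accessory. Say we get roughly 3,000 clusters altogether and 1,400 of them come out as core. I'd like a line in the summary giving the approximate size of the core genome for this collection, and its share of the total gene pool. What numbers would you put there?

Let's start with the arithmetic: 1,400 out of 3,000 is about 47%. A pneumococcus carries roughly 2,000 to 2,200 genes, so we would be calling about two thirds of each genome core, which is reasonable for such a variable species. Now we can ask which steps could move that count.

The main worry is that one missed call among 140 drafts demotes a real core gene. Library amplification can thin coverage in AT-rich stretches, Velvet breaks contigs at repeats longer than the inserts, and Glimmer3 can miss short or truncated genes. If misses were independent and occurred once per thousand gene calls, we would lose about 13% of the core. But with at least 38× depth and stringent QC, ordinary single-copy genes should assemble reliably, and failures should fall repeatedly on the same awkward genes, such as those for repetitive surface proteins. Overnight growth can cause autolysis and reduce DNA yield, but it won't selectively erase chromosomal genes from libraries this deep. We should therefore expect a modest undercount, although the exact loss would need checking by mapping reads to clusters missing from only one or two isolates.

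The denominator also depends on our methods. Gene fragments and spurious calls can add clusters, while tribeMCL can merge related genes into one. We would need around 500 false clusters to move the share from 47% to 56%, and even that would leave it near half. This argues for rounding and stating the definition.

So we can write: "The core genome of these 140 invasive isolates comprises approximately 1,400 orthologous clusters present in every assembly, about 47% of the roughly 3,000 clusters identified." The remaining 1,600 or so are accessory under that strict definition, and the percentage describes this collection's gene pool, since further sampling would uncover more rare genes.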